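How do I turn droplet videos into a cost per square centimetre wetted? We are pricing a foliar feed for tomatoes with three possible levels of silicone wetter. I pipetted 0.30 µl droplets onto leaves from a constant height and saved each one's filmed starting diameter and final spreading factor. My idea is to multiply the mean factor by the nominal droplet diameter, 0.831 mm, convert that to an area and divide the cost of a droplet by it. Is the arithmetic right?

Each of your factors was made by dividing a footprint diameter by the outline diameter of a falling droplet. With pipetted wetter solutions, that outline can include bubbles, more often at higher concentrations. Multiplying by 0.831 mm leaves this bias in place, and squaring magnifies it. A half-air droplet would lose over a third of its calculated area, so a good formulation could look needlessly expensive.

First recover every footprint as D = βD₀, using that droplet's own factor β and its own filmed diameter D₀. Then calculate A = πD²/4 or, better, trace settled areas from overhead images at a common time. Average the areas for each formulation and divide the cost of 0.30 µl by that mean, remembering that 100 mm² is 1 cm². Use the volume-derived 0.831 mm only to normalise the recovered footprints.

Support for the bubble effect is narrow, so look through your videos and see whether the cheapest option still wins among bubble-free droplets. Confirm it with your sprayer before setting a price, because nozzle droplets may rank differently.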